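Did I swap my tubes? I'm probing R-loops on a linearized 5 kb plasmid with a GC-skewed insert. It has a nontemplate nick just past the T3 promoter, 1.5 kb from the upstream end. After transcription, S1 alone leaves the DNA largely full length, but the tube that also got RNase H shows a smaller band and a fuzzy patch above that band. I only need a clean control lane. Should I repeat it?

Your labels may well be right. At a nick, the displaced strand can fold back, probably into hairpins, and fail to reanneal. RNase H then strips the template's protection and S1 cuts through. Expect a sharp 1.5 kb fragment and a smear at 5 − 1.5 kb minus the hybrid length, around 3.3–3.4 kb. Repeat with both enzymes added together, using an S1 dose that barely cuts nicked, untranscribed DNA. Evidence across sequences is lacking, so check that your products need both nicking and transcription. Confirm RNA removal by loss of the S9.6 supershift.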